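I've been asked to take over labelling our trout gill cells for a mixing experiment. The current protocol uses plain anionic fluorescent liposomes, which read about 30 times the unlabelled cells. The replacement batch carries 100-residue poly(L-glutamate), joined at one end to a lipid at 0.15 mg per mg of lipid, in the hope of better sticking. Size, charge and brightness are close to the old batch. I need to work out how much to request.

Can I count on at least the old signal? No, because the plain liposomes already bind, and crowded, end-anchored chains may block that contact. Similar charge won't protect me.

I'll provisionally set relative association, r, to 0.1. With background A = 1 and bare signal S = 30, A + r(S − A) gives about 4. Recovering 30 would take roughly 1/r times the dose, so I'll request tenfold lipid plus pilot material.

That factor comes from one ovarian cancer line, and fish cells could differ. Nor does grafting always hinder uptake, since anchored hyaluronan can help in CD44-rich cells.

My pilot will therefore put plain liposomes at the normal dose beside grafted ones at 1, 3, 10 and 20 times that. I'll subtract autofluorescence, correct for brightness, and divide grafted signal per dose by the plain value in the linear range. Then I can interpolate a dose, checking viability and wash background.

If the signal levels off too low, I'll return to plain liposomes or adsorb the polymer over poly(L-arginine), which may boost association about tenfold.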